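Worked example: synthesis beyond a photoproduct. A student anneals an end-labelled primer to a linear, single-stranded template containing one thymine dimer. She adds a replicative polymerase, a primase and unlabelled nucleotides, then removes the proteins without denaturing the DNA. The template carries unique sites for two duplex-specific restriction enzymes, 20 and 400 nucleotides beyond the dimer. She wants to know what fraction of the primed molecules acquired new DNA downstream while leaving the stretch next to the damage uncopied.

Resistance to cutting just beyond a lesion can mislead when a replication fork copies both strands of a duplex. Lagging-strand daughters may survive a cut about 20 nucleotides downstream, and they also test as duplex farther on. Such experiments call for sites staggered out to roughly 85 nucleotides and inspection of the nascent strands.

Here the template is single-stranded. There is no fork and no lagging-strand daughter, so the ordinary two-site analysis is appropriate. Extra sites would only discard short gaps.

Digest with both enzymes and run a native gel. Molecules copied across the near site give the shortest labelled fragment. Those resistant there but duplex at the distant site give a longer fragment, and those duplex at neither remain uncut. Divide the signal in the longer fragment by the total in all three species to obtain the gapped fraction.

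Include a fully duplex control to verify complete digestion, and omit primase to confirm that the gapped product depends on it. Gaps ending before the near site are not counted.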